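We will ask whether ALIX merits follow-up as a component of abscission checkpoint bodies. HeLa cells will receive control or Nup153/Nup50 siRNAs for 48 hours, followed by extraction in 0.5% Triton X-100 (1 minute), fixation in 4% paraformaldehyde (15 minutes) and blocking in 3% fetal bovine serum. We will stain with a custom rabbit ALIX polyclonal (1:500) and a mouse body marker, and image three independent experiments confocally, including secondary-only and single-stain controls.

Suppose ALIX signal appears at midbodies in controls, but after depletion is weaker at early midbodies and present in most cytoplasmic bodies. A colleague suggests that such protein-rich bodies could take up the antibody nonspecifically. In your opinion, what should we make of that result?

I first want to know how much antibody these bodies actually see. If the stock is roughly 1 mg/mL, a 1:500 dilution gives 2 μg/mL, or about 13 nM IgG. Specific antibodies with nanomolar affinity would occupy much of their target and survive washing. Weak interactions of around 10 to 100 μM would occupy about a thousandth of their sites or less, and typically dissociate within seconds. Sticky sites would need to outnumber ALIX epitopes about a thousandfold and also hold on through minutes of washing. Meanwhile, 3% serum supplies roughly 1 mg/mL of blocking protein, hundreds of times the antibody concentration.

Could the bodies simply soak up IgG? Living condensates can concentrate proteins, but these have been extracted and crosslinked, and a dense fixed mesh is at least as likely to exclude a 10 nm antibody. General IgG uptake should also appear in the secondary-only control, while the single stains cover bleed-through. Neither excludes a cross-reacting antibody within the polyclonal, but that requires a particular off-target antigen in the bodies, and nothing here points to one. The expected midbody staining is some reassurance.

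I also wonder whether the bodies could drain antibody away from midbodies. A 100 μL drop holds roughly 10¹² IgG molecules, and the depleted cells would need to gain enough binding sites to consume much of the specific fraction. That seems unlikely for a few small bodies per cell. Stickiness therefore explains the weaker midbody signal poorly, whereas redistribution of ALIX explains both changes.

With clean controls, I would take the result as good initial evidence that ALIX associates with abscission checkpoint bodies, and follow it up. ALIX knockdown and a tagged protein or independent antibody are natural next steps. Whether the bodies actually cause reduced midbody recruitment is a question for that follow-up.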